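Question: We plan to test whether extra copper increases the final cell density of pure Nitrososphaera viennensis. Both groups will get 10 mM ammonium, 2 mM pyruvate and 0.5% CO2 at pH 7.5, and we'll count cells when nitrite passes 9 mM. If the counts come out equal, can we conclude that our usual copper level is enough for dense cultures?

Best answer: Your test demands heavy growth from a medium enriched mainly in fuel. If some other ingredient runs out first, both groups hit the same ceiling, and a real difference has no chance to appear.

Fly researchers meet something similar. Larvae avoid food containing certain bacteria on nutrient agar but seem indifferent on plain agar, probably because the bacteria need fresh nutrients to make their repellent.

Your equivalent of plain agar is the low pyruvate. In this recipe, cells level off at around 6 mM nitrite while oxidation carries on. Equal counts could therefore make you dismiss copper wrongly, with the nitrite suggesting that all was well.

Pyruvate is spent scavenging peroxide, which is probably why it has to keep pace with ammonium even though these cells fix CO2. Give both groups at least half the molar ammonium, meaning 5 mM. Count at several points late in the run to confirm that cells still rise with nitrite, and then compare the copper levels.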